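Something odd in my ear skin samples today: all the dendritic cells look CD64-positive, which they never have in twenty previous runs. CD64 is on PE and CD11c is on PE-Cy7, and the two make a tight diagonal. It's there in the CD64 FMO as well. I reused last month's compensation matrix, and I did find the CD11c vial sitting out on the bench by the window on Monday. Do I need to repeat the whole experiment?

Probably not. Your CD11c PE-Cy7 has almost certainly degraded in the light. A damaged tandem emits more in the PE channel, so every CD11c-positive cell looks CD64-positive, and last month's matrix won't correct it. The diagonal in the FMO shows that the signal isn't coming from your CD64 antibody.

I'd try to rescue the files first:

- Stain beads or cells with that same vial today, matching the samples' fixation and cytometer settings. Compare with a fresh vial if you have one, since extra PE signal confirms the diagnosis.
- Recalculate the matrix, ideally with fresh single stains for every color, and apply it to your existing data.
- Check that the FMO diagonal flattens, then set the CD64 gate from it. In the full stain, macrophages should separate from dendritic cells again.

Compensation can't remove the extra spread, so CD64-dim monocyte-derived cells may remain unresolved. If so, use MerTK or CD24 to help separate populations, if they're in your panel, or restain leftover cells with fresh antibody. You only need to repeat if that distinction is essential and neither approach recovers it. Populations gated independently of these two channels should be fine.

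Replace the vial, but keep it cold and dark until you've run the control, and make fresh tandem compensation controls for each future run.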